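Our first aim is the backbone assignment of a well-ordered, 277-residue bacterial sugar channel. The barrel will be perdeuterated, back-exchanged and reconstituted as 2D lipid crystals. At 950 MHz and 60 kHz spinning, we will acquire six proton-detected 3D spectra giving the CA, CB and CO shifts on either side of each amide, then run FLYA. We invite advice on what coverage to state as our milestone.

The forecast turns on whether each piece of this large puzzle has a unique partner. Where pieces are assembled around a common landmark and joined by near equality, rival solutions multiply with their number. Better precision helps, but cannot separate values that really coincide.

Your landmarks are some 260 amide peaks. Where they overlap, carbons cannot be confidently grouped, and similar carbon shifts then admit several neighbours. That is the probable explanation for poor automated coverage at this size. A milestone based on field strength and sample order could be much too high, and missing it might be blamed unfairly on the preparation.

As written, be prepared for only about a quarter of the sequence, even with excellent resolution. I would add one complete pair to this aim and forecast roughly half, noting that both figures are thinly supported and describe the program's confidence rather than proven accuracy. Record (H)CANH, test the longer experiments briefly, and select the 4D CO/CA pair if signal permits, or else the 3D nitrogen-linking pair. Do not promise much from further spectra. Define the milestone using shifts that agree in at least eight of ten runs, counting only stretches of two or more residues with at least two backbone atoms each, and allow time to confirm and extend them manually.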